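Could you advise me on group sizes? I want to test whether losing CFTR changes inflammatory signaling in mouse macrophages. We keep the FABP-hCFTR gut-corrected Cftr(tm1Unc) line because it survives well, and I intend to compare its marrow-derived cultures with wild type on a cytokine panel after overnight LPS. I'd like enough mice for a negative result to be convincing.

Cytokine data from this line's marrow-derived macrophages come from cells that contain CFTR. The human transgene, although meant for the intestine, yields about as much RNA in them as the native gene does in wild type, and protein is present too. No group size will turn a normal response into evidence that CFTR is unnecessary.

Start by examining your differentiated cells. Treat RNA from each genotype with DNase, run RT-PCR side by side with primers that amplify both mouse and human CFTR, and sequence what you get. Include a tube without reverse transcriptase, because residual transgene DNA can amplify. If that tube is blank, human sequence in the knockout shows expression. Genotyping and mouse-only primers would overlook it.

Then put your effort into different donors. Try Cftr-null, F508del or G551D mice, after confirming that the line isn't also gut-corrected. That takes the transgene out of the comparison, though an inflammatory phenotype may still not appear. Complete knockouts often die early of intestinal obstruction, so begin with a small cohort and size the main experiment from that.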